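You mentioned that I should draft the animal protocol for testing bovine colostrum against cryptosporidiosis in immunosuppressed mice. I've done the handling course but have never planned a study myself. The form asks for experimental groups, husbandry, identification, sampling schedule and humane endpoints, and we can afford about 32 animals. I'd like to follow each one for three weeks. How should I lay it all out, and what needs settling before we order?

I'd use two groups of 16, housed four per cage, with cumulative oocyst shedding as the primary outcome. Mice housed alone can shed few or no oocysts, leaving little for colostrum to reduce. Cages are then your replicates, so uninfected and paromomycin controls would need extra animals.

1. Immunosuppress and infect both groups, randomizing whole cages to vehicle or colostrum. A common model uses young adult female C57BL/6 mice, dexamethasone phosphate at about 16 µg/mL in drinking water throughout, and 100,000 to a million C. parvum oocysts by gavage.
2. Allow a week's acclimatization and one to two weeks of immunosuppression before infection. Use containment level 2, sterile supplies and enriched cages.
3. Identify mice by ear punch, and code samples for blind counting.
4. Weigh and score daily. Collect weighed pellets before infection and three times weekly, placing each mouse in a clean beaker for about ten minutes. Take ileum for histology on day 21.
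5. Euthanize at 20% weight loss, or for marked lethargy, persistent dehydration or inability to eat or drink. Check twice daily from 10% loss.

Before ordering, get approval, agree on endpoints with the vet, and secure fresh oocysts and one colostrum batch. Decide on ordinary or hyperimmune colostrum, dose (gavage is usually up to 10 mL/kg), and prevention or treatment. Four cages per group detects only large effects, so check power and analyze cage means of log(total + 1). How much housing matters at these doses is uncertain. If the model is new locally, budget for a pilot cage of four to confirm reliable shedding.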